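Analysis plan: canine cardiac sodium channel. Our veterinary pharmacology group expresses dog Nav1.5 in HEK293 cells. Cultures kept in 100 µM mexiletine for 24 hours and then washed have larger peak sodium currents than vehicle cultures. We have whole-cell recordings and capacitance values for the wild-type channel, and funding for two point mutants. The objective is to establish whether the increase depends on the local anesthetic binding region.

A quick test of the F1760A equivalent alone could wrongly declare the region irrelevant. In human numbering, F1760 dominates acute block, yet mexiletine's chronic enhancement survives F1760A and disappears with Y1767A. We will therefore locate both residues by alignment and make the Y1767A equivalent our primary mutant, with F1760A secondary.

Every transfection, including wild type, will be divided between drug and vehicle for 24 hours. Recordings will follow washout, in about 15 mM external sodium, from a holding potential near −140 mV with full availability verified.

The endpoint for each construct is mean peak current density after drug divided by that after vehicle. We will test the construct-by-treatment interaction, nesting cells within transfections, and choose sample size from pilot variance.

A tyrosine mutant ratio near one, significantly below that of a responding wild type, will support dependence on the region even if F1760A still responds. It will not prove binding, since folding or gating could change. Prior evidence is limited, so the canine pattern remains a prediction to be tested.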